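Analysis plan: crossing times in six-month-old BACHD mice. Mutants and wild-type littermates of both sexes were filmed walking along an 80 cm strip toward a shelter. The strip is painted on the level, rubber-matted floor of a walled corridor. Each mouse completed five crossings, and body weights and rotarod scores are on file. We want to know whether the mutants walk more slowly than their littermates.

Crossing time will be read in the usual way, with longer times indicating slower walking.

That reading needs care on poles and raised beams, where BACHD mice can finish ahead of controls despite rotarod deficits. The suspected reasons are sliding, poor braking and urgency to leave a height. These explanations are untested and laboratories disagree, so anyone using such equipment should pilot it and score errors alongside time. Our strip, however, is painted on a level floor with good traction. There is no height to escape, descent to brake or edge to slip from, so no separate analysis of slides or falls is needed.

We will proceed as follows:

1. Average the five crossings to obtain one value per mouse.
2. Fit a linear model with genotype and sex as predictors, and inspect the residuals.
3. Test genotype at a two-sided alpha of 0.05, reporting the difference and its 95% confidence interval.
4. Add body weight in a secondary model, because BACHD mice tend to be heavier.

Reliably longer times in mutants will be reported as slower walking.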